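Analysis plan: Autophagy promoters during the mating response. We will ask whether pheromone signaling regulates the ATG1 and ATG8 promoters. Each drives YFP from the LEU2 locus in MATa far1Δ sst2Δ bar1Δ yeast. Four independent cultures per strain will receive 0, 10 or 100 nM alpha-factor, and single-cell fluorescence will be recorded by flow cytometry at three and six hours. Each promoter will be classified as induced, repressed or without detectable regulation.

Our primary outcome will be the treated-to-untreated ratio of F/SSC, where F is fluorescence minus treatment-matched autofluorescence and SSC is linear side scatter. Raw ratios could mimic induction or conceal repression, because pheromone can elevate reporter protein roughly three- to fourfold in sensitized strains independently of promoter, including in far1Δ cells.

Matched PGK1 and TDH3 promoter reporters will accompany every condition. We will accept the normalization only if their ratios approach one. Test ratios clearly above or below one will prompt mRNA confirmation, and we will report raw and corrected values together.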